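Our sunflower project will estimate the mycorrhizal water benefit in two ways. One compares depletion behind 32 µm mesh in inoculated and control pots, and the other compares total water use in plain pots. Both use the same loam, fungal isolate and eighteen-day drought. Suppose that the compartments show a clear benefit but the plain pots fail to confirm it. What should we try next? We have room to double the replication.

Before adding pots, consider that only one of your methods makes water cross a foreign layer. A layer meant to block one thing can also impede another, and a treatment that bypasses it then gains an advantage that vanishes when the layer is removed.

Your mesh is meant to stop roots, but it can also hold water in the control compartments. The plain pots could be right, and you might spend a season chasing a benefit created by the compartments.

In drying loam, mesh can amount to a partial air gap. The probable cause is shrinkage, with hyphae apparently carrying water over the break, so their extra depletion may just equal what continuous soil permits.

Use the spare room for replicate fungus-free cores, 5 cm high and packed like your pots, with mesh halfway up in half of them. After saturation, let them evaporate, weigh twice daily, and log tensiometers 1.25 cm either side of the midline. Measure moisture outside as well as inside your compartments, since inoculated pots may be drier throughout. Starting from each outside value, use the cores and a retention curve to predict the inside value with and without mesh. If controls fit the former and inoculated compartments fit the latter, bridging would account for the disagreement between your methods.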